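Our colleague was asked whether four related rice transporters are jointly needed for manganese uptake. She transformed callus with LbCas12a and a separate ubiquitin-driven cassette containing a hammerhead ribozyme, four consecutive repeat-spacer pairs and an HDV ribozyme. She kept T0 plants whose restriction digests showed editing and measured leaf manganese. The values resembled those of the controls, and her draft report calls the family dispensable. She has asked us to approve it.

The ribozymes sit only at the array's two ends. Despite Cas12a's processing ability and the dedicated promoter, that arrangement often leaves working alleles in rice, which could explain the normal manganese. Before concluding anything, she should sequence all four loci and assess only fully biallelic knockouts. To obtain more, she should flank every crRNA with hammerhead and HDV ribozymes while retaining the separate Pol II cassette, since neither feature is enough alone. Results vary between labs, so she should verify the gain with identical spacers in at least 30 lines per construct.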